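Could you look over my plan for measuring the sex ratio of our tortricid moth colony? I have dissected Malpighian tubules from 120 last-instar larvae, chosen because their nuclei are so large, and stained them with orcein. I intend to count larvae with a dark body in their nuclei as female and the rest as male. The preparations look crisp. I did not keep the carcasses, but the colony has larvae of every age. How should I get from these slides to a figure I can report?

The most important change is to stop short of calling the negatives male. The dark body is sex chromatin, formed by copies of the female's W chromosome, and it does not always grow with the nucleus. In *Lobesia botrana* females, it is clear in third instars, tiny or absent in the highly polyploid nuclei of fifth instars, and fragmented in adults. In codling moth it stays large. Since relatives differ, you need to validate your own species and stage, however crisp the staining.

I would proceed as follows.

1. Take a fresh sample at about the third instar. Fix the tubules briefly in Carnoy fixative and stain with 1.5% lactic acetic orcein.
2. Prepare controls of the same stage whose sex you know independently, for example from their gonads.
3. Read many nuclei per larva. A consistent body means female, even if it is small.
4. Accept absence as male only if the control females reliably show a body. Otherwise, write "undetermined".
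5. Whenever you use late larvae, look for testes or ovaries as you dissect, or rear them and sex the pupae or adults.

Your existing slides still give you bounds. With F females and U undetermined among N larvae, the sample's female fraction lies between F/N and (F+U)/N. Keep the undetermined larvae in N, because the males are among them. You can search the smaller nuclei for more positives, but that fallback is untested, and negatives stay undetermined.

For a single estimate, blindly score last instars of known sex. Let s be the fraction of known females that score positive. Provided no known male does, F/(N × s) estimates the female fraction, though it cannot sex any individual negative. You must measure s yourself, because no standard correction exists. Finally, a result near 1:1 would not show that the scoring was right.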